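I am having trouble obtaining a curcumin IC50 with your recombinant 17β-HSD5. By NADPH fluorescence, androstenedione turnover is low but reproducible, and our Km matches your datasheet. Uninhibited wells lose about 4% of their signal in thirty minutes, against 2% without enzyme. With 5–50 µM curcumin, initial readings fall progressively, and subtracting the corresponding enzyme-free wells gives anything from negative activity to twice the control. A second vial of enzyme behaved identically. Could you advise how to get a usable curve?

I recommend measuring testosterone formation by LC-MS or HPLC instead, as the product has essentially no background. Curcumin absorbs both the excitation and emission light of NADPH, which explains the falling initial readings, and its own signal changes as it degrades. Your enzyme-dependent change is only about 2%, and inhibition shrinks it further, so small mismatches between wells overwhelm the subtraction in either direction. Recalibrating NADPH at each curcumin concentration only rescales the signal and cannot repair a negative rate. The matching Km and second vial suggest that the enzyme is fine, but don't validate the readout with inhibitor present.

Keep your buffer, with androstenedione near Km and about 200 µM NADPH. Choose a time that gives linear product formation below 10–15% conversion, then test eight to ten curcumin concentrations from 0.03 to 50 µM, with matched DMSO at 1% or less. Stop each reaction after the same interval by extracting with ethyl acetate containing an internal standard, and quantify against testosterone standards. UV detection near 240 nm works if you have enough product, but LC-MS is safer at this turnover. Include enzyme-free controls, indomethacin as a reference inhibitor, and testosterone spiked with 50 µM curcumin to check recovery and interference.

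Prepare curcumin fresh, protect it from light and keep incubations short, as it degrades at neutral and alkaline pH. It also aggregates, so recheck any inhibition with 0.01% Triton X-100, consulting your analyst before submitting detergent for MS.

If you only have a plate reader, try the much faster substrate 9,10-phenanthrenequinone, following absorbance at 340 nm and checking that inhibited slopes clearly exceed those of matched curcumin blanks. The IC50 may differ from that with androstenedione, so report the substrate used.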